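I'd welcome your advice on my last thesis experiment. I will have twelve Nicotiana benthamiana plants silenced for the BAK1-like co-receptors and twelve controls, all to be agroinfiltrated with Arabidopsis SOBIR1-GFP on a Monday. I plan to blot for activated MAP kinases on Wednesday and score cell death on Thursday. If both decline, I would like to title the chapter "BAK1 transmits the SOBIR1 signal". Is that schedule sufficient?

Add a SOBIR1 blot at about 40 hours, immunoprecipitating from equal total protein. In your system, silencing lowers SOBIR1 itself, sometimes leaving too little for phosphorylation measurements. How far that explains the weaker responses is unclear.

Keep unsilenced plants ready. If the receptor drops, co-express it there with the interfering BAK1 variants D416N or C408Y, using wild-type BAK1 and neutral controls. On day two, divide immunoprecipitated SOBIR1's Pro-Q Diamond phosphoprotein signal by its Sypro Ruby protein signal and recheck abundance. Score death on day three. Claim a signalling role if both readouts fall relative to wild-type BAK1 at similar SOBIR1 levels.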